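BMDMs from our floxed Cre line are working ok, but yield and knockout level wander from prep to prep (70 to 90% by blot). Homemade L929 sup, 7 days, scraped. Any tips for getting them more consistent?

I'd start with the L929 supernatant, since its M-CSF content varies between batches and affects both yield and maturation. Make one large pool, filter it and freeze single-use aliquots, then test 10, 20 and 30% on the same marrow and use the lowest dose that gives full yield. Stick to one serum lot too. Recombinant M-CSF at 20 to 25 ng/mL is the easier option if you can afford it, and running it alongside for two or three preps will show whether the supernatant is your problem.

Next, standardise the input. Use mice of the same sex and similar age, ideally 8 to 12 weeks, and plate by count, around 4 to 5 million nucleated cells in 10 mL per 10 cm non-treated Petri dish. Add 5 mL of fresh medium on day 3, change it on day 5 or 6, and always harvest on the same day. An initial overnight step on tissue culture plastic, keeping only the floating cells, reduces stromal cells that can contribute undeleted protein.

Scraping also causes variable losses. On Petri plastic, about 10 minutes in cold PBS with 2 to 5 mM EDTA lets you pipette most cells off. Record viability and occasionally check CD11b and F4/80, aiming for over 90% double positive.

As for the knockout, 70 to 90% is typical if your driver is LysM-Cre, and some of that spread is probably the blot itself. Load within the linear range, normalise to total protein and include a Cre-negative littermate each time. Genomic qPCR for the floxed exon will tell you whether deletion really varies. Keep Cre copy number constant, and compare days 7 and 9 once, since a stable protein may need longer to disappear. If deletion falls with time, or the poorest yields have the weakest knockout, undeleted cells may be outgrowing the rest.

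Finally, freeze spare marrow in 90% serum and 10% DMSO, so you can repeat experiments from a proven prep.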